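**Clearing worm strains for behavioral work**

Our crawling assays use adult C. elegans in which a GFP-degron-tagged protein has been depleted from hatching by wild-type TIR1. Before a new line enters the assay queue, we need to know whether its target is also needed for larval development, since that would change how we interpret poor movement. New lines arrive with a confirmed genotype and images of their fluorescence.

Most people first reach for water-soluble K-NAA and pass any line that goes dark and grows up. However, that same line may arrest on IAA. Neither auxin is reliably stronger, and fading GFP cannot choose between them.

1. Pour separate plates with 4 mM IAA and 4 mM K-NAA, and test every line on both. This matters most, because one target's response does not predict another's. Lower IAA doses can also hide defects.
2. Include 1% ethanol plates to match IAA from a 400 mM stock, and plain plates to match K-NAA. Run the TIR1-only parent on all four media to expose toxicity.
3. Follow at least 100 synchronized worms per condition daily until day four, so that delay is distinguishable from arrest. Examine gonads, since adults can still be abnormal.
4. Image several tissues after two hours or longer, because lingering GFP makes a negative inconclusive.
5. Log "no requirement detected" only when both auxins deplete the target and leave development normal. Repeatable arrest on either, with healthy controls, establishes a requirement.

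Evidence on how often the auxins disagree is thin, so keep both results on file.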